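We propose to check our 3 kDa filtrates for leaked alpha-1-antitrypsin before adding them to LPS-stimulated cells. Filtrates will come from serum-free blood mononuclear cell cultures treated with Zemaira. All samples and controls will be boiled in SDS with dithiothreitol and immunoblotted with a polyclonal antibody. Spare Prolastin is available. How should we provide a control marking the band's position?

Review: Cross-reaction with bovine serum proteins would be the customary objection, but these cultures contain no serum.

Using the spare material means letting one manufacturer's protein represent another's, which misleads whenever an assay senses something that their processing leaves different. Suppression of LPS-induced IL-1β is such an assay. It tracks free Cys232 thiol, so reductively purified Zemaira works and Prolastin scarcely does, contrary to the ATP ranking. Effect sizes cannot be transferred without measuring thiols.

Your sample buffer, however, erases that distinction. Boiling with dithiothreitol reduces the cysteine in both products, and both will run at essentially the same position. Load the spare Prolastin as an ordinary positive control, and look for the band near 52 kDa.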